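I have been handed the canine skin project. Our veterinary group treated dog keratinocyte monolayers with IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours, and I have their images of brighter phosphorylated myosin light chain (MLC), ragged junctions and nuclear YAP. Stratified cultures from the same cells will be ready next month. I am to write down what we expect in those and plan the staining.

My first impulse is to predict another increase. With human keratinocytes, however, this mixture can raise phospho-MLC in monolayers, even on soft gels, yet lower it in stratified epidermis within 24 hours. Matching stiffness would therefore settle nothing. Anchorage is a plausible, unproven reason: flat cells pull on matrix adhesions, which inflammation enlarges, while suprabasal cells rely on junctions, which it weakens.

I will provisionally predict a decrease with broken cell outlines. The evidence comes mainly from staining one human line, so I must test the direction in dog tissue.

1. I will map untreated cultures first, looking for cytoplasmic phospho-Ser19 MLC that is strongest basally and phospho-Thr18/Ser19 MLC around spinous and granular cells. That tells me which structures carry the signal.
2. I will treat tissues and monolayers together with 10 ng/mL of each cytokine, collecting them with controls at 24 and 48 hours.
3. I will measure background-subtracted mean intensity across the epidermis, then inspect each layer and its border continuity. Each model gets its own treated/control ratio, and independent pilot cultures will supply the effect size.
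4. I will stain keratin 10 for differentiation and E-cadherin and β-catenin for junctions. Protein loss should be clearer at 48 hours, and transcripts could miss it.
5. I will divide nuclear YAP intensity by adjacent cytoplasmic intensity, subtracting background from both. Nuclear YAP and damaged junctions can appear in both models, so neither tells me that phospho-MLC rose.
6. I will compare blebbistatin, Y-27632 and 20 μM KD025 to separate motor effects from junction effects. The first two disturb monolayer junctions themselves, and KD025 may have off-target effects, so I need inhibitor-only controls.

If the tissue dims, I will check IL-8 or CCL20 induction and the parallel monolayer increase before blaming the cytokines. My report will describe phosphorylation, since staining does not measure force.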